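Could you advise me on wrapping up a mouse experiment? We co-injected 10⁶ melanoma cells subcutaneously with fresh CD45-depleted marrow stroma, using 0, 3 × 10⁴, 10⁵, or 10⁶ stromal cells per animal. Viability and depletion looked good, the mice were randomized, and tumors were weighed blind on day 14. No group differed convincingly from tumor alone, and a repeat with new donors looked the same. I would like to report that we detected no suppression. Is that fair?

Yes, that is fair. A negative result in this assay can mislead when every treated group receives at least as many stromal cells as tumor cells. Suppression that is clear at one per ten can become slight at equal numbers and vanish at two per tumor cell, so such a result calls for less stroma. Your groups already include ratios of 0.1 and 0.03. You have covered the low range, and you can proceed with the ordinary analysis.

1. Plot every tumor weight by dose, marking which experiment it came from.
2. Compare each dose with tumor alone, treating experiment as a block and adjusting for multiple comparisons.
3. Give confidence intervals, and check whether they exclude a reduction large enough to matter.
4. State that you detected no suppression at these doses, with this preparation and melanoma line, at day 14.

Laboratories have had mixed results with these cells, and even low doses may not work everywhere. Let your own intervals determine how firmly you word the conclusion, and write it up.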